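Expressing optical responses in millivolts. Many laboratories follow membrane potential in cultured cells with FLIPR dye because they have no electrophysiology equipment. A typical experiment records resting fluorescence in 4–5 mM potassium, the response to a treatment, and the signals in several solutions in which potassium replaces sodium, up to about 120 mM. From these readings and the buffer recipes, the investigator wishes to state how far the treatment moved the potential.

No voltage has actually been measured in such an experiment, so the scale rests on a model of the membrane. The Goldman-Hodgkin-Katz equation seems the thorough choice, but it needs permeabilities from the cells in question. Imported values that overstate Na⁺ and Cl⁻ permeability make the dye look too sensitive and every response too small.

A Nernst calibration needs no such values. Let F be background-subtracted plateau fluorescence, and F0 its value at the reference concentration Kr. For concentrations over 10 mM, fit ln(F/F0) = a − z ln(K/Kr) and confirm linearity. The parameter z is the dye's apparent charge. At 22°C, a treatment's effect is then ΔV = (25.4 mV/|z|) × ln(F/F0).

Agreement with voltage clamp can be within about a tenth, provided K⁺ dominates the potential. Even HEK cells do not always meet this condition, so always compare z with −0.7. Magnitudes of 1 or greater suggest underestimation. Magnitudes well short of 0.6 may reflect weak depolarisation by K⁺, with changes exaggerated twofold or more, and require electrical verification before use. The reference value is only lightly tested, and simultaneous imaging and perforated-patch clamp is the best way to establish it locally.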